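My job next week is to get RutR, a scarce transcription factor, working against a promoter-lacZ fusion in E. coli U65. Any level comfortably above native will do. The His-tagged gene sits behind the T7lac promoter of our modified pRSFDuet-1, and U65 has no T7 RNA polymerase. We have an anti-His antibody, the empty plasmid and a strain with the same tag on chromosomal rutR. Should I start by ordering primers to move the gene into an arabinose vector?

The primers can wait. In U65, this modified plasmid makes RutR above native levels, rising with IPTG, even without T7 polymerase. Recloning could replace something that already works.

I will grow cultures at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and immunoblot beside the empty plasmid and the tagged chromosomal strain, normalizing to total protein. Any mutants get blotted too, since I can compare activities only at similar abundance. If a dose gives enough RutR, I keep the plasmid. If none suits, I order the primers.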